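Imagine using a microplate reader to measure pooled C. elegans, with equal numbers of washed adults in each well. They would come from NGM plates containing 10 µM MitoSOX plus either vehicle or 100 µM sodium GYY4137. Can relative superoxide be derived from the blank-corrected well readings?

Donor and dye share the agar, where GYY4137 can quench MitoSOX before any washing. Roughly, fluorescence is F = kPS, with instrument constant k, probe effectiveness P, and superoxide S. The treated-to-control fluorescence ratio therefore gives relative superoxide only if P is unchanged.

To test P, remove the worms from the comparison. Incubate seeded plates with dye plus donor or vehicle, subtract matching dye-free backgrounds, and compare. If the donor lowers fluorescence, reject the well ratio. Try staining after treatment, an unproven fix, or else an independent sensor, and validate whichever you adopt.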